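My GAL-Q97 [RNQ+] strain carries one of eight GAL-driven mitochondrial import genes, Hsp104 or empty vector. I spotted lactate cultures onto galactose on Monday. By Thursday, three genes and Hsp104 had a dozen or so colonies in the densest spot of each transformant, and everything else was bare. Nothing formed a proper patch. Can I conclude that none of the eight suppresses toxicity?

Such plates arise when Q97 aggregates faster than a simultaneously induced suppressor can act. Only a few cells pull through, probably by gradually losing Rnq1 seeds. Tally those colonies against vector, since their recurrence already favors your three genes.

Then repeat with fresh transformants, shifting them from lactate into selective 2% galactose overnight before spotting tenfold dilutions at matched densities. Real suppressors should now form continuous patches. This has not been widely tested, so make sure that Hsp104 fills its spots while vector, given the same night in galactose, stays inhibited.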